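Driving a preparation harder eventually lowers its yield when the treatment also harms the product. Bacterial mating shows this well. Donor cells pass a gene-editing plasmid to recipients, so adding donors looks helpful. However, standard plasmids lack the gene that blocks repeat mating, and recipients engaged again and again can die. A large donor excess can therefore leave fewer edited cells. We ask users to bear this in mind when booking.

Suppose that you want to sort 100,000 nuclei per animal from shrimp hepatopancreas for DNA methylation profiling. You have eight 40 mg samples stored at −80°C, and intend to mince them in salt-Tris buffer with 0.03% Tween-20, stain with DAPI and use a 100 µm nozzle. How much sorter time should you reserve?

Your estimate depends on the yield of an extraction whose active ingredient can also destroy what it extracts. Tween corresponds to the donors, and nuclei to the recipients. Frozen shrimp hepatopancreas releases nuclei during the thaw, so detergent is unnecessary and can degrade them beyond use, probably because nothing shields them. A booking based on normal yields could be spent running debris.

The resemblance is only in the pattern. Bacteria can be protected with an added gene, whereas you should not expect RNase or protease inhibitors to protect nuclei from detergent.

Please remove Tween from the recipe. Thaw the tissue in 1 mL of ice-cold salt-Tris buffer, mince for one minute, and pipette for 30 seconds with a P1000 and 30 with a P200. Filter at 40 µm, then 20 µm, and pellet at 500 g for five minutes at 4°C. The evidence gives no yield figure, so bring us one pilot prepared this way, and base your booking on its intact nuclei sorted per minute.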